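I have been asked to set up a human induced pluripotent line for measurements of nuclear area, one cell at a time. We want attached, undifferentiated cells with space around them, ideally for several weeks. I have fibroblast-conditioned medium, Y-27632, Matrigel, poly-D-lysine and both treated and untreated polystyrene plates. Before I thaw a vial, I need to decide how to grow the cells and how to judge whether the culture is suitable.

The usual choice is Matrigel with a day of inhibitor, but that returns me to colonies with crowded nuclei. I would also normally dismiss untreated plastic as a suspension surface. Yet sparse H1 embryonic stem cells attach to it and self-renew mostly separately in conditioned medium with continuous 10 µM Y-27632. I cannot assume either attachment or suspension for an induced line, so I need a pilot.

I will seed 10,000 dissociated cells/cm² into untreated and Matrigel-coated wells, keeping that medium and dose in both. I will count attached cells on days 1 and 3, then score separation and Oct3/4. That tells me whether this line disperses, though it says nothing about the mechanism.

If few cells attach to plastic, I will try poly-D-lysine. Clustering calls for a lower density, while stalling or differentiation means staying with Matrigel. Poor growth on Matrigel too means troubleshooting and repeating. If the cells on plastic multiply, remain mostly separate and keep Oct3/4, I will adopt it, passage every 3–4 days, confirm pluripotency and monitor karyotype.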